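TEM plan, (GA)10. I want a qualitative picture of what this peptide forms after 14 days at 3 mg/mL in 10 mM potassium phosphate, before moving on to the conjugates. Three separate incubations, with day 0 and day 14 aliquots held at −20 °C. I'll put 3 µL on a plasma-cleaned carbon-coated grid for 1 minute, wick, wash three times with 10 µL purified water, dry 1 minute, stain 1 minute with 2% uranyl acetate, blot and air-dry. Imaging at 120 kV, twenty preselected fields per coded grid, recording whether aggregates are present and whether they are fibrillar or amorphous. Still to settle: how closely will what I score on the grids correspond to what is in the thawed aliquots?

The grids should correspond well for presence of aggregates and for fibrillar versus amorphous form, which is all I am scoring.

The main chance of creating something on the grid is uranyl phosphate precipitate, which could pass for amorphous aggregate. That needs appreciable phosphate to remain when the stain goes on. Starting from 10 mM, and assuming roughly a tenth carries over at each step, three water washes leave about 10 µM against roughly 50 mM uranyl acetate, too little to give troublesome deposits. The washes also remove most free peptide before drying, so little is left to aggregate as the film thins. Adsorbed β-sheet assemblies generally withstand brief rinsing and drying, and fibrils remain recognisable even if somewhat flattened or bundled.

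At 3 mg/mL, any substantial aggregate population should turn up within twenty fields. Coverage depends on adsorption, so the scores will describe form rather than the fraction of peptide aggregated. Day 0 grids get identical handling, and three incubations will show whether the morphology repeats. Proceed as written, then move on to the conjugates.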